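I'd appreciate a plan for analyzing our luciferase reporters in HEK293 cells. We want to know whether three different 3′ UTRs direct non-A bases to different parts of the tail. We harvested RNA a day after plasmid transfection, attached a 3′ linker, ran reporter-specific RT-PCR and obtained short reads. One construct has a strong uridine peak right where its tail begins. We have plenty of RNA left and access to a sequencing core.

Send some of that spare RNA to the core before attributing the peak to the UTR. Linker-anchored PCR libraries can display far more uridine at the tail's start than other preparations do. Handling the constructs identically does not guarantee equal bias, and the existing reads cannot provide their own control.

Request ribodepleted RNA-seq for all three reporters. Locate each cleavage site against the plasmid sequence, then score every tail position as uridines divided by tails long enough to include it. Do likewise for the amplicons. Several dozen junction reads per construct will show whether initial uridine is closer to one half or a few percent.

To look deeper into the tails, add direct RNA sequencing. It avoids amplification, although it miscalls homopolymers, so scattered uridines may be errors.

Tabulate counts by construct and method, and judge separately whether mixed tails exist, how common they are and where the uridines fall. Credit the UTR only with differences that recur across preparations. If the peak appears only in amplicons, report it that way and note that it may be an artifact.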